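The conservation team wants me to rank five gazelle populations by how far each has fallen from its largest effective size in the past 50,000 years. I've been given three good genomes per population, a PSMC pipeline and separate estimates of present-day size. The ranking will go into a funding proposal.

One falsely inflated interval would become my maximum and could reorder the ranking. Splitting the first interval might repair one gazelle's curve yet put a spike in the next, so I must decide genome by genome.

I'll try `"4+25*2+4+6"` alongside `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"` on everyone, because the split pair agreeing cannot clear a peak. Each animal's maximum will come from its run with the weakest isolated spikes, with sustained rises retained. Persistent spikes remain unresolved. Since smoother needn't mean truer, I'll recheck the ranking under one shared pattern and with SMC++.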